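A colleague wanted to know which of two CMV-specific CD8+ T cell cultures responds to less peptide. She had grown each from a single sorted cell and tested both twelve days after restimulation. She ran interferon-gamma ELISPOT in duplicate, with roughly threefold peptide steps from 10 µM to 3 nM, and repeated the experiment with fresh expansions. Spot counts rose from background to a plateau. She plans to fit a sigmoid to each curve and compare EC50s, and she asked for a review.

Her plan is sound. EC50 can mislead when a line contains many clones, because the midpoint reflects the majority of responders. A small, highly sensitive minority can then add a low-dose tail while hardly moving the EC50. Such lines call for titrating to about 10 pM and comparing the lowest doses that stay above background.

However, each of her cultures grew from one cell. Each is a clone, so there is no minority of other clones for the midpoint to overlook. Her doses also cover both ends of the curves. She should finish the analysis as intended.

1. Inspect the well images for merged spots. Crowded wells undercount the plateau and can make the EC50 appear too low.
2. Average the duplicates and subtract the mean no-peptide count for that culture and run.
3. Fit each run separately to response = top × C^h/(C^h + EC50^h), where C is peptide concentration and h is the Hill slope. Let each culture have its own top, since the number of cells that secrete can differ for reasons other than sensitivity.
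4. Plot the counts and fitted curves against log concentration. Check that the fits follow the points and that the slopes are similar, so that one ratio describes the shift fairly.
5. Calculate the difference in log10 EC50 between the cultures within each run. Average those differences and calculate a confidence interval, treating independent expansions as the replicates.
6. Take antilogs and report the EC50 ratio with its interval, alongside both EC50s.

The culture with the reproducibly lower EC50 has the higher functional avidity under these assay conditions. She can make the comparison with the plates she has already counted.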